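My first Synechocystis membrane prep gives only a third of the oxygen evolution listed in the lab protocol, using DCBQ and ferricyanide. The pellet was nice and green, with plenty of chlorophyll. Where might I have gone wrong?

Most likely, the oxygen-evolving complex was damaged during breakage, which leaves the colour unchanged. First, assay a colleague's good prep or whole cells with your reagents. A normal rate points to your prep, and a low one to the assay or culture.

- If it's the prep, use shorter bursts with two minutes on ice between them, in dim light. Check that the buffer contained its calcium, chloride and glycerol or betaine, and assay before freezing.
- If it's the assay, make fresh DCBQ (about 0.5 mM final), confirm that more light doesn't raise the rate, and recheck the electrode calibration and chlorophyll calculation.
- If only your cells and membranes are slow, harvest a younger, mid-log culture.

Next time, assay a little from each step to see where the activity goes.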